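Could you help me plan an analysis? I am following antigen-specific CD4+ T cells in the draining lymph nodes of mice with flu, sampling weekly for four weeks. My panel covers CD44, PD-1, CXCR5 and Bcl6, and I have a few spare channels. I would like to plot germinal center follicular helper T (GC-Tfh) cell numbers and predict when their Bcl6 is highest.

The usual approach counts all Bcl6-positive PD-1^hi CXCR5^hi cells as GC-Tfh, which would put them on your plot before GCs exist. At one week, those cells have only about as much Bcl6 as intermediate PD-1+ CXCR5+ cells. Predict far more within the same gate around week two, after differentiation that depends on B cells. Levels may fall as GCs wane.

Spend your spare channels on GC B cells, and reserve nodes to image GL7+ IgD-negative areas. Keep your CXCR5-negative, intermediate and high gates constant on antigen-specific CD44^hi cells.

Above all, export Bcl6 mean fluorescence intensities, including that of naive CD4+ cells. Plot them raw and as (high − naive) / (intermediate − naive). This ratio should climb from around 1 to well above 1 at the GC peak.

Enter cells on your GC-Tfh curve only where Bcl6 clearly surpasses the intermediate level and you can demonstrate GCs. Not every lab sees the same pattern, so measure the rise in a small pilot and check that your curve follows GC B cells.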